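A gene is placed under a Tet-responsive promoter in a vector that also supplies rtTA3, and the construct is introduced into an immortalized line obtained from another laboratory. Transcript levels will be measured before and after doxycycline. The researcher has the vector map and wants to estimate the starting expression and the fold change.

Check the line's derivation for Tet-Off machinery before estimating either quantity. Let L be promoter leak, R the output from rtTA3, and T the output from any resident tTA. Doxycycline engages rtTA3 and releases tTA, so induction is approximately (L + R)/(L + T).

Without tTA, T is zero and 10-100-fold is typical. In tTA-positive lines such as HGrC1, T is large, giving a high baseline and, if R is similar, a ratio near one. That similarity is an assumption, so measure expression with and without drug before normalizing to baseline.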